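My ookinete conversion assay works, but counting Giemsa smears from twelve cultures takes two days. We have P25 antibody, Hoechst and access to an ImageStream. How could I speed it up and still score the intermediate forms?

Use the ImageStream, with P25 to find activated females and their descendants, shape to stage them, and Hoechst to separate zygotes from unfertilised females.

- Stain equal aliquots with fluorescent anti-P25 at your IFA dilution and Hoechst 33342 at about 5 µg/mL for 30 minutes at room temperature. To stop development while tubes queue, fix them together in 4% paraformaldehyde for 15 minutes, after checking that your antibody tolerates it.
- Wash, filter and resuspend in about 50 µL. Acquire at 60x if available, collecting 1,000 to 2,000 P25-positive objects per culture, plus single-stain controls.
- In IDEAS, gate on focus using gradient RMS. Avoid the usual high aspect ratio singlet gate, which discards ookinetes.
- Plot aspect ratio against circularity on a tight P25 mask. Hand-tag about 50 each of round forms, retorts and mature ookinetes, then use Feature Finder to improve the separation.
- Batch all twelve files with one template, checking the retort galleries by eye because doublets can mimic them. Score finer stages there too.

Report each stage as a percentage of all P25-positive parasites, and compare with Giemsa for two or three cultures, including a poor converter. Once set up, expect about half a day. If red cells make acquisition slow, lyse them with ammonium chloride before fixing.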